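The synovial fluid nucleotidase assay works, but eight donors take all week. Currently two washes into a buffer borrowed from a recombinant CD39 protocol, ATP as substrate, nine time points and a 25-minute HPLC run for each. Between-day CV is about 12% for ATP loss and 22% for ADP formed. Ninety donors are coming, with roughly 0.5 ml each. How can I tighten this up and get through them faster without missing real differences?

I'd cut to three time points and make ATP loss your primary readout, since it is the more precise. That takes you from about 340 hours of HPLC to 113, before controls.

1. Choose zero and two points in the linear range from your existing curves, aiming for up to about 30% ATP loss. Check that they reproduce your eight donors' rates and ranking.
2. Compare the washes with a simple five- or tenfold dilution in the same buffer, since washing adds labour and variable losses. Keep them if rates don't scale with dilution.
3. Check the borrowed buffer once on pooled fluid, starting near pH 7.4 with 1 to 2 mM each of calcium and magnesium. Synovial fluid also contains ENPP1 and alkaline phosphatase. In some enzyme mixtures, removing calcium while keeping magnesium speeds ATP loss but stalls ADP breakdown. This may not hold in yours, so test ATP and ADP separately with each ion and both, then fix concentrations that support both steps.
4. Keep ADP and AMP as secondary readouts. ADP is both formed and consumed, and ENPP1 bypasses it.
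5. Run duplicate incubations in plates with timed quenching, mixing donor groups and including a frozen pooled control each day. Sharing the zero gives five injections per donor.
6. Try an isocratic ion-pair separation of 8 to 10 minutes, which brings those injections to 60 to 75 hours. If ATP loss is all you need, a luciferase plate assay checked against HPLC is faster still.

Freeze 50 µl aliquots so that you can repeat outliers with full curves, and use a positive-displacement pipette, because viscosity may explain some of your scatter.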